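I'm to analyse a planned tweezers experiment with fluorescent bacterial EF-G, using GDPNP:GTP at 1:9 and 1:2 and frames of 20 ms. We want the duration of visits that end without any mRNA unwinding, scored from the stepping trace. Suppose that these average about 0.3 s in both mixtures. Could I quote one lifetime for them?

Combining mixtures of blocker and substrate gives me pause, since a protein that waits for one to replace the other waits longer when blocker dominates. After unwinding, EF-G's stalls grow longer as well as commoner with more GDPNP, probably because it leaves by exchanging analog for GTP. Those stalls need separate lifetime and fraction fits across ratios at constant total nucleotide.

But that requires a factor stuck awaiting hydrolysis. My visits produce no step and never enter that stall. Such unproductive visits stay brief with analog present, so agreement is the expected result.

I can take it at face value. I'll pool them, fit one lifetime, and report it as the duration of unproductive binding.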